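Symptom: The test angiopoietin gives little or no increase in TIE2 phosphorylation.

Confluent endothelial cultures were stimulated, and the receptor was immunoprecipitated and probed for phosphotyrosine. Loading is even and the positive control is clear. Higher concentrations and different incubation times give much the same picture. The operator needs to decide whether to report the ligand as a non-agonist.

Possible cause: Activation is confined to a small share of receptor at intercellular contacts and is diluted in the extract. When a fraction f of baseline signal increases k-fold, the band changes by 1 + f(k − 1). A fourfold increase in one tenth of the signal therefore reads as just 1.3-fold. Further blots may never resolve it.

Action: Measure the contacts directly.

1. Expose confluent coverslips to a ligand titration, vehicle, angiopoietin-1 or angiopoietin-2 for one hour.
2. Fix and label nuclei, total TIE2 and phospho-TIE2 (Tyr992). Keep exposures identical and unsaturated.
3. Mark several hundred random junctions per condition without consulting the phospho image.
4. Calculate the background-corrected ratio of phospho-TIE2 to total TIE2 in each, so that receptor accumulation is not mistaken for activation.
5. Perform at least three independent experiments, counting each as one replicate.

Interpretation: A reproducible rise over vehicle indicates agonism despite the flat blot. Report inactivity under the tested conditions only when both assays are negative with working controls. This check does not apply to sparse cultures.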